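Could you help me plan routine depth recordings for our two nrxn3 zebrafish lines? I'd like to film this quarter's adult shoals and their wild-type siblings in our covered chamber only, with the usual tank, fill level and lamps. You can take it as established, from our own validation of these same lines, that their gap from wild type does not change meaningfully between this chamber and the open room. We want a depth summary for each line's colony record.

Your chamber-only plan is sound. A single setting is a problem when the difference between genotypes depends on the surroundings, as it does when enclosure hides nrxn2 bottom-dwelling or brings out nrxn1 surface-dwelling while wild types appear unchanged. That is why a new line or a new enclosure needs recording both ways. You have already excluded a meaningful change for these lines in this chamber, which is exactly what justifies using one setting.

Keep the tank, water depth and lighting as they are. Make up about four shoals of ten for each genotype, and interleave mutants and siblings through the day. Give each shoal five minutes to acclimatise, then film it from the side for ten minutes.

Work out the share of fish in the top, middle and bottom thirds, with one set of values per shoal. For each line, enter the difference from wild type and its confidence interval in the colony record, along with the recording conditions. Go ahead and run this quarter's fish in the chamber alone.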